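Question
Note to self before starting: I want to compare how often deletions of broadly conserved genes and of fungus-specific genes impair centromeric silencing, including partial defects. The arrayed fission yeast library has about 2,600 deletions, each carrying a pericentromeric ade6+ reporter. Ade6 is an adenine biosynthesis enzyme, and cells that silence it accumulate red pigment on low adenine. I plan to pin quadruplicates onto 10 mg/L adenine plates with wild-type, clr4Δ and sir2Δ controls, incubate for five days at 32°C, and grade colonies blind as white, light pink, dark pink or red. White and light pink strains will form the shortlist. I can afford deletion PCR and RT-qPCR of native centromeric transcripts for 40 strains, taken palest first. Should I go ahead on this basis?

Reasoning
What I need is a fair comparison of rates between two gene classes, so the errors that matter are those that favour one class. Blind grading and quadruplicates handle scoring noise reasonably well. Wrong deletions will be caught by PCR, and reporter-specific effects by measuring native transcripts, at least among the strains I test.

But does pale mean desilenced? Red pigment requires the purine pathway to make the intermediate upstream of Ade6. As I know from this system, it also depends on oxidation, glutathione and transport into the vacuole. Deletions disturbing those steps could be white with perfectly intact silencing, and such housekeeping genes are mostly broadly conserved. My clr4Δ and sir2Δ controls cannot reveal this.

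I could argue that RT-qPCR will remove the impostors. It will, but each uses one of my 40 places, and taking the palest first puts them at the front of the queue. Real partial defects, likely to be pink, may never be reached. If fungus-specific genes tend to be accessory factors with milder effects, I would undercount them while inflating the conserved shortlist. I don't know that they are, but my design must be able to find out.

A readout independent of pigment would separate these cases. A desilenced strain makes more Ade6 and should grow better without adenine. A pigment mutant should grow no better than wild type, and an upstream purine mutant should not grow at all. Leaky silencing may give background growth, so I need measured colony sizes, normalised to growth with ample adenine.

I am fairly sure that pigment mutants will appear, though unsure how many places they would take. That risk is enough for me not to proceed as drafted. I will pin the library onto adenine-free and adenine-rich plates alongside the colour plates, and shortlist on relative growth, with dark pink strains eligible. Then I will draw the 40 at random within each gene class from strong and partial candidates, and use their confirmation rates to correct my frequency estimates.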